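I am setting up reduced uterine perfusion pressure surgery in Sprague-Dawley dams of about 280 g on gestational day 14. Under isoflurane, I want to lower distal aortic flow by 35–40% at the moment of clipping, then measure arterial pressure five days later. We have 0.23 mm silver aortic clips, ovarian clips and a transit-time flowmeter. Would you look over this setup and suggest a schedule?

The usual approach is to fit a 0.20–0.23 mm clip and assume that it delivers the model's quoted 35–40% reduction. It overshoots badly. In the preparation you describe, even 0.23 mm takes away about 85% of distal flow at first, starving the hindquarters along with the uterus. The gap may simply be too tight, or anesthesia and spasm may deepen the drop temporarily; neither idea has been tested.

Schedule a small pilot ahead of your main series.

1. Obtain clips of about 0.43 mm, with some slightly wider and narrower. That figure comes from hands-on experience, so let your flowmeter make the final choice.
2. In a few day-14 dams, seat the probe on the aorta below the intended clip position. Keep the isoflurane level constant.
3. Record ten minutes of baseline, apply the aortic and ovarian clips, and record five more minutes.
4. Dissect sham dams in the same way, but attach the clip to fat. Their traces should remain level. If they drift, stabilize the preparation before judging any gap.
5. Divide the fall in mean flow by baseline flow and multiply by 100. Keep a gap that gives about 35–40%, go wider if the fall is greater, and go narrower if it is smaller. These traces tell you the size of the initial restriction, not its mechanism.
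6. Compare day-19 pressure with shams at the chosen gap, since a more open clip may fail to make the dams hypertensive.
7. Report the reduction as a value at placement. Flow can differ later, so a day-19 flow claim needs a day-19 comparison with shams.

If your real priority is hypertension with the legs spared, use only 0.10 mm clips on both uterine and both ovarian arteries. For the aortic target you have stated, begin the pilot at 0.43 mm.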